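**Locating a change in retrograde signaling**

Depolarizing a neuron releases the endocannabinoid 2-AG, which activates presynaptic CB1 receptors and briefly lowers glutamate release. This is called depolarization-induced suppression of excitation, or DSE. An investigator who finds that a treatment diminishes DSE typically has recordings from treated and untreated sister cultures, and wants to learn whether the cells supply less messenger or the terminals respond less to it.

The choice of test agonist largely determines the answer. The customary probe, WIN55,212-2, is so efficacious that it probably needs only a small share of the receptors. Its potency and maximal effect can both remain unchanged through an impairment that almost eliminates DSE. The receptor should therefore be declared intact only after testing its endogenous agonist and a partial agonist, which has little reserve to draw on.

First, bypass synthesis by applying 2-AG to both sets of cultures. Start with approximately 0.1–10 µM, anticipate a control EC50 around 0.4 µM, and adjust until each curve levels off. Second, apply the partial agonist THC over approximately 0.01–1 µM. Evoke responses at 0.1 Hz, because rapid stimulation itself reduces inhibition by partial agonists. Third, obtain a WIN curve at the same frequency.

Convert each response using the following formula:

Inhibition (%) = 100 × (1 − drug amplitude/baseline amplitude)

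Logistic fits provide the EC50s and maxima to compare. Where inhibition is too slight for fitting, analyze the concentrations common to both groups by two-way ANOVA.

Two controls follow. A weak 2-AG response might reflect faster breakdown, so repeat a submaximal application with 1 µM JZL184, confirming that this blocker lengthens DSE. A deficit that survives is unlikely to be due to degradation. Then assess specificity at another Gi/o-coupled receptor. For adenosine A1, pair the partial agonist capadenoson (30 nM) with the full agonist cyclopentyladenosine (10 nM) in separate applications.

Diminished responses to 2-AG and THC signify impaired CB1 signaling, whereas normal responses to all three cannabinoids direct attention to supply. These measurements cannot distinguish fewer receptors from altered coupling. Inhibitory synapses, often richer in CB1, require their own tests.

The supporting evidence is limited, and not every laboratory finds this pattern. Confirm how the three agonists behave in your preparation before relying on it.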